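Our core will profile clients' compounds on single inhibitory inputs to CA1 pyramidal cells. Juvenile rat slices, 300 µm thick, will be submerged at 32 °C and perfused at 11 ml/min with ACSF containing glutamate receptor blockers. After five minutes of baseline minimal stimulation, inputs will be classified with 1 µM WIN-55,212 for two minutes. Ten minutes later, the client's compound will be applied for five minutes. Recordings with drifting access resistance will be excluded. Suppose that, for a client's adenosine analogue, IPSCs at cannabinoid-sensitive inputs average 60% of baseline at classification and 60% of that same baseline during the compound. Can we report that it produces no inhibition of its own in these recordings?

The two values match, but I need to know what the IPSC would have been during the compound period had no compound been added. Reporting no inhibition assumes that the WIN effect stayed at exactly its classification level for the next ten to fifteen minutes.

Could it have washed out? At 11 ml/min the bath exchanges quickly, and the application was brief. However, WIN is very lipophilic, lingers in slices and commonly reverses slowly or incompletely, so fast perfusion does not guarantee recovery. If the input did recover, 60% represents a 40% inhibition by the analogue. If it recovered to 80%, the analogue removed a quarter of the remaining response. If it stayed at 60%, the analogue added nothing. WIN might even have continued deepening its effect after such a short application. These two averages cannot separate those histories.

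Glutamate receptor blockade largely removes indirect effects through excitatory drive, and the access resistance criterion deals with the obvious recording artefact. Minimal stimulation is noisy, but averaging more inputs would only sharpen the same ambiguous comparison. Nor can I assume that an adenosine analogue is inactive at inhibitory terminals, since its selectivity is what the client needs tested. A1 and CB1 receptors both signal through Gi/o, so lingering WIN could also partly occlude a real effect.

The ten-minute interval should help if stimulation continued. I would compare the last few minutes before the compound with the response during it, cell by cell. A recovery followed by a fall would indicate inhibition, whereas a flat trace at 60% would support only no further inhibition after WIN.

I would not report that the compound has no effect of its own, because the risk of a false negative is substantial. I will reanalyse against that immediate pre-compound period where it exists, and move WIN classification to the end of future recordings so that compounds are tested on unexposed inputs.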